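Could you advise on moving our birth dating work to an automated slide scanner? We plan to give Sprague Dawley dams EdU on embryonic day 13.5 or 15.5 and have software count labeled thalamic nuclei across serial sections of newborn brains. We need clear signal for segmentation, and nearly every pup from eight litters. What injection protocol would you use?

The tempting first choice is the familiar BrdU dose, 50 mg/kg, to give the software bright nuclei. However, dams deliver fewer pups after more than 25 mg/kg of EdU, and you have few to spare. A single 25 mg/kg injection keeps litters close to normal and still labels the day's cohort.

Try it in your first two dams, check births against untreated records, and scan one brain per litter. If regions born that day segment poorly, improve staining and exposure before increasing EdU. When both checks pass, dose the other six identically.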